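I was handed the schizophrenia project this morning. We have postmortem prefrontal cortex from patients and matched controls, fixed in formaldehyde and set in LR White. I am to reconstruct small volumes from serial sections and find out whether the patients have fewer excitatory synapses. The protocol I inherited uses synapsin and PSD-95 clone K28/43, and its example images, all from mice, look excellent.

What stands out is that the antibody was validated in mice, while every block of mine came from an autopsy. In such resin sections K28/43 can give almost no specific signal, even with unchanged processing. I could end up comparing background between groups.

The failure is specific to the clone, so I'll leave the protocol alone and order its siblings, K28/77 first, then K28/74 and K28/37. That shortlist rests on sparse, qualitative evidence, so my own blocks must decide.

I'll titrate each on 70 nm ribbons from several donors, with synapsin and an independent PSD-95 antibody as references. After excluding lipofuscin, I should see puncta that mostly persist across at least two sections, border synapsin, and spare nuclei and inhibitory contacts. I'll compare how many reference-defined synapses each clone detects per unit volume, and what fraction of all its puncta those represent.

One clone that performs well on both measures will serve patients and controls alike. I won't believe a deficit until a second clone shows it too.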